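An assay built around a vigorous performer can score a modest one as zero. The membrane-linking complex CORVET seems dead on vesicles designed for its less demanding relative, HOPS. Give it five to ten times as much of the lipid PI3P, in the right background mixture, and it links them well.

Likewise, an intact bacterial CRISPR defence blocks phage plaques, while a weakened one may show no protection, probably because successive infection cycles mask it. Challenge those bacteria with a plasmid and their defence becomes visible. The mechanisms differ, but both negatives conceal a real capacity.

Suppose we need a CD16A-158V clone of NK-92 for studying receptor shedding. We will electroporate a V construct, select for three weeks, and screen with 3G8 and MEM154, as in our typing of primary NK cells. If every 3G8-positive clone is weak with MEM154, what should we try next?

Our expectation of brightness comes from donor cells, the counterparts of HOPS and the intact defence. Transfectants give far less CD16 signal, so we might blame the construct and throw away usable clones. As with CRISPR, we should change assays, since adding more reagent has no established benefit here.

Even genuine, 3G8-positive V transfectants can bind little MEM154, probably because they have few receptors. That does not make them F, whatever the antibody does on donors. Keep the clones and sequence their cDNA through residues 48 and 158, including parental and no-reverse-transcriptase controls. If it reads V, proceed.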